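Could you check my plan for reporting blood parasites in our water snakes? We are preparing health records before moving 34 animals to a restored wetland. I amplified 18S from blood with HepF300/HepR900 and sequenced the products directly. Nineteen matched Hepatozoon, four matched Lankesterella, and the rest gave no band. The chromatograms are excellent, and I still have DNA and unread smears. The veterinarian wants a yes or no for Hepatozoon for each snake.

Enter those four snakes as "Lankesterella present, Hepatozoon undetermined." Although designed for Hepatozoon, your primers favor eimeriorinids such as Lankesterella when both are present, so a snake carrying both can give an excellent chromatogram showing only one.

Read their smears, since gamonts establish hemogregarine infection. Then retest the DNA with hemogregarine-specific primers, such as the HEMO pair, or melt-curve qPCR. Tell the veterinarian "not detected" only if that molecular retest is negative, because smears miss light infections. Evidence for the bias is limited, but you can check it by amplifying known mixtures.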